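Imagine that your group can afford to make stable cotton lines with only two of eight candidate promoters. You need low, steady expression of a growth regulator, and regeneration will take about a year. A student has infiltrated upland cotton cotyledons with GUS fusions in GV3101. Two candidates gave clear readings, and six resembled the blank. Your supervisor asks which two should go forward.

Pick the visible pair, and you may discard exactly the modest promoters you wanted. Rescreen all eight in LBA4404, with a matching promoterless control. Think of GV3101 as giving one unit of signal, EHA105 two or three, and LBA4404 about ten. Those are tentative figures, so check them on one construct.

Now, your stable plants will not be infected. LBA4404 heightens wound-responsive transcription, and so does Silwet L-77, which can flatter a stress-sensitive candidate. Before spending a year on such a promoter, retest it with the gentler pairing of EHA105 and 0.01% Tween 20.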